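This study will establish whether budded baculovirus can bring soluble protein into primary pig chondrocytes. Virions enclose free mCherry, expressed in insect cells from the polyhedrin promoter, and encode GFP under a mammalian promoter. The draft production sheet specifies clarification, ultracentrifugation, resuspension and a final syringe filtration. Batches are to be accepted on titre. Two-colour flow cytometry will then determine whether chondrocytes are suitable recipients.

**Eligible material.** The primary analysis will use only stocks left unfiltered after concentration. Filtering at that stage can remove much of the protein-delivering activity with little effect on titre, making receptive chondrocytes appear unsuitable. The production sheet will therefore move the 0.45 µm PVDF filtration to the dilute, clarified supernatant. Later work will be aseptic, and batches showing growth on sterility culture will be replaced.

**Endpoints.** The primary endpoint will be cellular mCherry at six hours, corrected for unexposed cells. GFP at 24 hours will measure gene transfer separately. Batch acceptance will require mCherry delivery to HEK293T control cells. Fluorescence of the suspension will not count, since escaped mCherry also glows.

**Process changes.** Any added manipulation will be applied to half of a stock, and both halves will be assayed at matched, non-saturating transducing units per cell. Reduced mCherry with steady GFP will be interpreted as cargo loss.

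**Limits.** No correction factor will be applied to filtered concentrates, because none is established. Early filtration may also cost some cargo.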